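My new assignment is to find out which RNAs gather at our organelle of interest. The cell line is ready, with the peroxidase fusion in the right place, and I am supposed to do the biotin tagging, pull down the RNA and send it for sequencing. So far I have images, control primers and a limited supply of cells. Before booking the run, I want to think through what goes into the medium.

Copying the standard 0.5 mM from APEX2 protein protocols would leave me short of RNA, so I'll start at 5 mM biotin-aniline, loading for 30 minutes before a 10-second peroxide pulse. Cells tolerate that much probe, and labeling should remain confined. I mustn't reach for biotin-phenol instead, since 5 mM of that captures substantially more stray RNA. The evidence covers only HEK293T, so I'll check both biotin-aniline doses by RT-qPCR. I'm looking for better recovery of a resident transcript without any drop in its advantage over a distant one.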